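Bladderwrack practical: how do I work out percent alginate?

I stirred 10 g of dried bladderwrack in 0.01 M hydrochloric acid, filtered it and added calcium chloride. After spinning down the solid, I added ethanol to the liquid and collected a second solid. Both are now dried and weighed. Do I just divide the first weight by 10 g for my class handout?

Best answer: Measure the sugars in both solids before calling either alginate. Such mild acid releases fucoidan but little alginate, so a calcium pellet can contain more fucose than mannuronic acid. Weighing may overstate yield severalfold, possibly tenfold, though evidence on the size is thin. Alginate can also escape into the ethanol fraction.

Hydrolyse washed portions alongside known alginate, then measure fucose, mannuronic acid and guluronic acid by anion-exchange chromatography. Each solid's alginate mass is its dry mass × summed, recovery-corrected uronic acid fractions × 0.907. Otherwise, report "CaCl₂-precipitated solids, alginate content undetermined".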